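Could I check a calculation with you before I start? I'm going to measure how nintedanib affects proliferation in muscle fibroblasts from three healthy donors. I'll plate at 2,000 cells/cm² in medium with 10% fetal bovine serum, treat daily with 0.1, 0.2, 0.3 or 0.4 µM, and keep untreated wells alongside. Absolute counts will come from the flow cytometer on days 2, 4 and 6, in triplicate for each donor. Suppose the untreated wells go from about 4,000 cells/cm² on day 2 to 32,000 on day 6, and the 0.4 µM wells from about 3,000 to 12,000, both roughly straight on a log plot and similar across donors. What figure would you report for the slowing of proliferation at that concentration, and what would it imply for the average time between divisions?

The cytometer counts cells recovered from each well, so the slope of log count against time measures division minus loss. Untreated cells increase eightfold in four days, which is three doublings, or 0.75 per day. Treated cells increase fourfold, which is two doublings, or 0.50 per day. The corresponding exponential rate constants are 0.52 and 0.35 per day. Comparing day 6 counts alone would give a 62.5% reduction, but that figure depends on the duration of the experiment.

Cell death could produce the same slopes. If division were entirely unaffected, the drug would have to remove cells at about 0.17 per day, or roughly 16% daily, throughout the experiment. That should give noticeable rounding, floating cells and debris. Straight log plots cannot exclude steady loss, but such killing is unlikely at 0.4 µM in 10% serum. Nintedanib inhibits PDGF and FGF receptor signalling in this range, making reduced division the expected effect, while outright fibroblast toxicity generally needs higher concentrations. An extra loss of 1–2% daily would shift the estimated slowing by only about two to four percentage points. A viability stain that includes the floating cells would confirm this cheaply.

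Counts also cannot distinguish every cell cycling more slowly from some cells pausing while others continue. This affects the description of individual cells, but leaves the population rate intact. A large, permanently arrested starting fraction would tend to bend the log plot upwards, which is not apparent here.

The figure to report is a reduction in net proliferation rate of about 33% at 0.4 µM, with population doubling time rising from 32 to 48 hours. With little death and most cells cycling, this implies an average time between divisions about 16 hours, or 50%, longer.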